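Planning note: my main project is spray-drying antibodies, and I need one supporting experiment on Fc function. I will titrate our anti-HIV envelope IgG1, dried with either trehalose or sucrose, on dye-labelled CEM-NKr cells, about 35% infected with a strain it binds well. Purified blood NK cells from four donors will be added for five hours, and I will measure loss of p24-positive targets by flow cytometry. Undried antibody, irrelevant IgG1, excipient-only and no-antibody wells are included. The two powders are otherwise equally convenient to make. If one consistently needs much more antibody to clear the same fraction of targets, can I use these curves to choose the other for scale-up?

We should start with the sugars, because they enter the wells along with the antibody. Trehalose and sucrose can alter osmolarity, lysosomes and autophagy, but those effects generally need tens of millimolar. If we assume a top antibody dose of 10 µg/mL and a generous tenfold mass excess of sugar, we get about 0.3 mM, falling with every dilution. That is far too little to matter, and the excipient-only wells check it directly.

Next we consider the targets. CEM-NKr cells resist spontaneous NK killing, and the irrelevant IgG1 and no-antibody wells measure what remains. Shed gp120 can coat uninfected neighbours and draw some killing onto them, which could distort the p24-positive fraction. However, both powders contain the same antibody and meet the same culture, so this should not create a consistent difference between them. The same goes for the labelling dye. Donors will differ in CD16 genotype and killing strength, but each tests both powders, so we compare within donor.

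Then we ask what drying does to the protein. Oxidation, unfolding or loss of soluble antibody could weaken antigen binding or CD16 engagement. The curves cannot tell us which happened, but any of these is a legitimate reason to reject a formulation. Aggregates could raise Fc avidity and flatter a damaged powder, yet we have undried antibody as the anchor: a powder that looked markedly more potent than its starting material would be suspect. Finally, the powders may hold different amounts of water, so dosing by powder weight could shift a curve, although a few percent of moisture cannot explain a severalfold gap.

With these controls, there is little risk that a large shift, consistent across donors, is an assay artefact. We can run the experiment as planned and choose for scale-up the powder that needs less antibody and tracks the undried reference.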